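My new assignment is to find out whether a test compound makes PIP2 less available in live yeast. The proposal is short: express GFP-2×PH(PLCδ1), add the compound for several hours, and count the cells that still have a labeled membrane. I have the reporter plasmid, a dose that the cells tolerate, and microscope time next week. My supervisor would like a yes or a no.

Would I believe a no from this design? I wouldn't. A strong binder might strip the probe off, but another could interfere with signaling and leave the picture unchanged, presumably because the probe holds the lipid more tightly.

I should start with cells already short of PIP2. PI3K p110α will do that if I match its strength to the readout: myristoylated for microscopy and soluble for growth. CAAX anchoring is too severe for either.

For microscopy, I'll take active and kinase-dead strains from raffinose into 2% galactose for five hours, each with and without compound. I must first tune the active strain to intermediate labeling. After scoring over 100 cells per group on at least three occasions, I'll ask whether treatment costs that strain more labeling than it costs the control.

For growth, I'll omit the reporter and look for selective inhibition of the soluble-enzyme strain on the same galactose plate as its control.

Two positives would support reduced availability. I want both, because neomycin is the only precedent. Separating sequestration from depletion will take a total PIP2 measurement.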